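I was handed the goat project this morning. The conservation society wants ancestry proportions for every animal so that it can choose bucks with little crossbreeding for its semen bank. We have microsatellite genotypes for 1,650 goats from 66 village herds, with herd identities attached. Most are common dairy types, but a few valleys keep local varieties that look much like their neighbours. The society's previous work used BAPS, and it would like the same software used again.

Those proportions depend on the source clusters. If a valley variety never gets a cluster, its bucks will be described as ordinary or crossbred, so I must settle the partition first.

I cannot simply allow twenty clusters and trust matching runs. That maximum also makes the initial split coarse, and with this many goats a small, similar variety might never emerge.

I'll cluster whole herds ten times at K = 30 and save the top log marginal likelihood. Using the same goats, markers and model, an individual search could attain that score, so anything lower means it got stuck. Next I'll replicate individual runs at 100, 300, 500 and 800, continuing until they equal or exceed it and level off. There is little evidence for those particular settings, so the scores decide. I'll also start from the herd partition if possible.

Heavy trading between herds would make my benchmark lenient, leaving higher ceilings as my main safeguard. After comparing memberships and checking small clusters for half-siblings, I'll estimate admixture from the best partition.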